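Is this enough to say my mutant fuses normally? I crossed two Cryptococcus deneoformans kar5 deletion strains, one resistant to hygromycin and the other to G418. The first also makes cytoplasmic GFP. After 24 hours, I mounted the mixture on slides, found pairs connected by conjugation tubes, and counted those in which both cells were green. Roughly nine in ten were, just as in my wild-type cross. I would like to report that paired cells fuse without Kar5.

Yes, you can report that. Trouble arises when fusion is judged from double-resistant colonies, because each product must also grow to be counted. In this species nuclei often merge early, and losing Kar5 can reduce that growth. You scored GFP transfer directly on slides, so outgrowth never entered your measurement, and the drug markers played no part. Divide the mutant's fraction of fused pairs by the wild-type fraction, and give the ratio with its uncertainty. A value close to 1 supports your reading as it stands.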